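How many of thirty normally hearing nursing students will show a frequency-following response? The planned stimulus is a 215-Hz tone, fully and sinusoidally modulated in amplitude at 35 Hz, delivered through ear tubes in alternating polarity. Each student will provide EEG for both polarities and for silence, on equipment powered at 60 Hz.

Start from the sound. With c = 2π·215t and m = 2π·35t,

(1 + cos m)cos c = cos c + ½cos(c − m) + ½cos(c + m).

The ear therefore receives 215, 180 and 250 Hz, and phase locking to any of them counts. The third mains harmonic rules out 180 Hz, leaving two targets to specify beforehand.

Both deserve testing. The carrier is detected more often, yet a healthy listener occasionally passes only at the upper sideband, so a carrier-only count could run low. The little evidence available concerns a fixed-polarity 220-Hz tone, so check how often this occurs with yours.

Reversing polarity flips every term. Hence, subtract the two time-domain averages before taking the spectrum, since addition cancels both targets.

Noise can pass at either frequency. Hence, try the whole rule on separate, matched silent epochs and tighten it if false positives exceed your intended rate. Leakage carries both frequencies too, so exclude peaks that survive tube clamping.

Report students with no valid peak as "not detected" after reviewing noise and trial counts. Count everyone who passes at 215 or 250 Hz, specifying which.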